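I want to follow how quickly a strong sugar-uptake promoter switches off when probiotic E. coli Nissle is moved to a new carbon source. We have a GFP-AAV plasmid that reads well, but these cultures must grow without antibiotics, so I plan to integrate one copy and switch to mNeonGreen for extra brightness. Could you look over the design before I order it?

Order mNeonGreen with the ASV degradation tag instead. AAV can work well on a plasmid yet erase a single copy's signal, even from a strong promoter. Although ASV is nominally slow, mNeonGreen is unusually sensitive to tagging, so expect a half-life near an hour.

Results differ between labs, so check this in Nissle. Integrate an untagged version at the same site and compare both with nonfluorescent cells. Then arrest translation, subtract background, divide by optical density, and time how long the tagged-to-untagged ratio takes to halve.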